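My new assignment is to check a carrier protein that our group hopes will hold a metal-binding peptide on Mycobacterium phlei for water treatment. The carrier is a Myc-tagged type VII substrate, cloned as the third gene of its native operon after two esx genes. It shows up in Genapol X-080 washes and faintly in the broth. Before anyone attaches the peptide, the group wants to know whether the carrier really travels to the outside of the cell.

I should build the comparison strain by cutting both esx genes out of our plasmid. The promoter stays, as do the carrier's ribosome-binding site, reading frame, motif and Myc tag.

A motif point mutant would be quicker, but a clean broth lane from it would tell me nothing certain about the wash. Such a protein can remain just as extractable as the original, and we might discard a good carrier as an artifact. Altering both conserved residues is an unproven fix. Losing the pair can remove the protein from both places, although that is known for too little material to assume it here.

My test will be four samples per strain: unextracted cells, broth, wash and washed pellet. I need a convincing cellular Myc band in the deletion strain, even if it is no heavier than usual, and none in broth or wash. I will reprobe for cytosolic leakage and for a resident surface protein. Lingering Myc in the wash would send me to a secretion system mutant. Since our application needs accessibility, I will also stain unpermeabilized cells.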